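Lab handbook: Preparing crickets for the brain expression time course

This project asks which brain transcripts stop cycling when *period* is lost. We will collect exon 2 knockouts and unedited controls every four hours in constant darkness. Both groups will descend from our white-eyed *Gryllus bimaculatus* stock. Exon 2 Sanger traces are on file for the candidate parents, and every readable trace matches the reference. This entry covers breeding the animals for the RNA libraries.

The expression comparison depends on controls with working *period*. This strain can already carry a large deletion that removes exon 2 and mimics a knockout. Carriers give normal traces because only their intact chromosome amplifies. Their homozygous descendants would flatten the control rhythms and hide the differences we want to find.

1. Keep virgin candidates of both sexes apart. Amplify exons 1, 2 and 3 and an unlinked control from each, including animals without a readable trace. Repeated failure of exons 2 and 3 while the other reactions work suggests a homozygous deletion.

2. Map suspected deletions with amplicons along the gene, then sequence cDNA amplified between exons 1 and 16. This confirms that exons are missing. House affected animals separately as references.

3. Estimate carriers so that you rear enough candidates. Under random mating, the allele frequency q is the square root of the homozygote fraction, and carriers make up 2q(1−q). Continue even if you find no homozygotes, because a rare allele sits mostly in carriers.

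4. **Require two copies in every parent.** This step matters most, since neither traces nor behavior can exclude a recessive carrier. Measure exon 2 against a single-copy autosomal reference by quantitative or digital PCR. Accept ratios near 1, reject those near 0.5, and repeat intermediate readings.

5. Breed cleared animals in single pairs. Check offspring copy number and rhythms before pooling, so that any mistake stays within one family.

6. After editing, confirm that apparent homozygotes have two copies and that both parents carried the edit. An edit opposite the deletion also reads as homozygous. Only then collect brains.

The deletion is known from one colony, and its frequency and heterozygous phenotype are unknown. Validate the copy assay here, ideally on offspring of a deletion homozygote and an intact mate.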